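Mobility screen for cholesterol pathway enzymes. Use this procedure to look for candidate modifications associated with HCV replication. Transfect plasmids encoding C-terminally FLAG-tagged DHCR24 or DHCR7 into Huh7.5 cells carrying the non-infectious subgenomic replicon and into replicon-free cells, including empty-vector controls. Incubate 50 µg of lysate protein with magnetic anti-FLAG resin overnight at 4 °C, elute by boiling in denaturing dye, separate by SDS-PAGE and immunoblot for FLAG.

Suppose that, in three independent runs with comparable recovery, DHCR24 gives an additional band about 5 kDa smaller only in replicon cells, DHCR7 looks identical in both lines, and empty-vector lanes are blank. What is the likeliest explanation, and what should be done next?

A smaller band that retains a C-terminal FLAG most simply represents loss of roughly 45 residues from the N-terminus, where DHCR24 is membrane-anchored. The replicon supplies a membrane-associated protease, NS3-4A. Blank empty-vector lanes exclude antibody heavy chain, and unchanged DHCR7 argues against general degradation.

If that reading proved misleading, one cause could be plasmid expression. However, the same construct gives no extra band in replicon-free cells at comparable recovery, so tagging or overexpression alone cannot explain it. A small tag at the opposite end is also unlikely to create a cleavage site, although expression level could alter the fraction cut.

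The step the controls cannot see is the overnight incubation, when detergent might let protease meet a substrate it never encounters in cells. That would require appreciable cleavage in cold, diluted lysate but little during a day or more at 37 °C with both proteins concentrated on ER-derived membranes. This is the less likely order of events, and lysis directly into hot SDS would check it.

The likeliest explanation is therefore replicon-dependent N-terminal proteolysis of DHCR24, with NS3-4A the leading candidate. The next steps are to express active versus catalytically dead NS3-4A in replicon-free cells, test whether a protease inhibitor specific for NS3-4A prevents the band, and blot endogenous DHCR24 in hot-SDS lysates using an antibody to its C-terminal region. The new N-terminus can then be mapped by mass spectrometry and the site mutated, before asking whether cleavage matters for replication.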